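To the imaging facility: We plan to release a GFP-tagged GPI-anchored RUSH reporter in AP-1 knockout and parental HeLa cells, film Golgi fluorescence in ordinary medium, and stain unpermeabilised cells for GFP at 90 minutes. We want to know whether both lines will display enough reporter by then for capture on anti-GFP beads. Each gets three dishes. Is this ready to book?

Reply: Removing one component and scoring only the end result usually makes us cautious, because a backup process can supply that result and make the component seem needless. In AP-1 knockouts, cargo can leave the Golgi in microtubule-dependent, apparently unsorted tubules at about normal speed. That may well happen in your dishes.

It misleads, however, only when someone infers AP-1's importance from the result. You are asking how much reporter is available to beads, and surface GFP counts whichever carrier brought it. Your stain measures that directly.

Go ahead as written. Use the same antibody concentration and exposure for both lines, subtract the signal from unreleased cells, and compare each with the level your capture needs.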